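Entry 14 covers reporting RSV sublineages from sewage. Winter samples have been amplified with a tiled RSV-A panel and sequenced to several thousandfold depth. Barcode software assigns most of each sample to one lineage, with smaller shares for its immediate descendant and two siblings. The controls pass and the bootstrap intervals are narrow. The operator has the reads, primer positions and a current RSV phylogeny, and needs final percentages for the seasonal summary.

These lineages are immediate relatives, yet each is represented by a single barcode. Circulating genomes carry extra mutations, sometimes a neighbor's, which can move abundance to the wrong lineage. More depth cannot correct this, and bootstraps reuse the same mismatched barcodes.

Give WEPP the reads, primer positions, reference and a complete, lineage-labeled mutation-annotated tree covering the season. It places reads on the tree, selects individual genomes (haplotypes) and fits their proportions. Only then sum by lineage, pooling lineages whose haplotypes are indistinguishable. Expect less benefit if local RSV diversity is poorly represented.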